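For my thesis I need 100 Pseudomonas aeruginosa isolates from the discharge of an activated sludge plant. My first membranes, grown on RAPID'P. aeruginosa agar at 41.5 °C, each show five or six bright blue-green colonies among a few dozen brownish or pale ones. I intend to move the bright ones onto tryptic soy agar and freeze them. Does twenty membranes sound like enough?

Change what you pick before deciding how much to filter. Most of those bright colonies are likely to be other species, whereas P. aeruginosa from effluent generally carries some brown. Collect about 150 colonies spanning brown, green, blue and intermediate shades, from membranes holding 10–80 colonies.

Going straight to tryptic soy agar would carry along bacteria that manage on the selective plate only with a membrane underneath them. Instead, streak your picks directly onto RAPID'P. aeruginosa agar, eight to a plate, and give them 21 ± 3 hours at 41.5 °C. Keep whatever comes back in a target colour. Around three quarters should, including virtually all the real P. aeruginosa, and it costs you just nineteen plates. Confirm the keepers by MALDI-TOF, which should leave you near 100.

These yields have not been established widely, so check them at your plant. For several membranes, streak every colony on both agars and identify them all. The share of presumptives that are false should drop sharply after restreaking, with hardly any true isolates lost.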